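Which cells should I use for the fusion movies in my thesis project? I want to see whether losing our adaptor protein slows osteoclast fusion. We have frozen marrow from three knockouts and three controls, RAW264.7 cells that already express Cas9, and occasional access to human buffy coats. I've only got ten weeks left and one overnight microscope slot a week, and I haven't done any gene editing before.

Use the frozen knockout and control marrow. It already has the deletion and gives you three biological replicates. Learning editing and validating RAW264.7 lines could consume most of your ten weeks, and buffy coats add donor variation and still need a knockdown.

Thaw one pair now as a pilot. Expand for three to four days in about 30 ng/mL M-CSF, replate at roughly 25,000 cells per square centimetre, and add 50 to 100 ng/mL RANKL with the M-CSF. Fusion usually starts around day three, so stagger RANKL starts across wells to make sure some are fusing during your slot.

Image both genotypes together in a multiwell plastic or polymer dish, using phase contrast every five to ten minutes at several positions, with temperature, humidity and CO2 control. Allow two slots for piloting, three for your pairs and two for repeats, leaving three weeks for analysis. Score fusion events per starting cell per hour, blind to genotype, and treat each mouse as a replicate. TRAP-stain parallel wells to help distinguish slower fusion from delayed differentiation.

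If the knockout is body-wide, report any difference as a property of marrow from knockout mice, since precursors may carry effects of their former environment into culture. Deleting the gene after isolation would test for a cell-intrinsic role and can go under future work.

If the marrow recovers poorly, ask for fresh bones first. Failing that, siRNA in the RAW264.7 cells is your quickest fallback.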